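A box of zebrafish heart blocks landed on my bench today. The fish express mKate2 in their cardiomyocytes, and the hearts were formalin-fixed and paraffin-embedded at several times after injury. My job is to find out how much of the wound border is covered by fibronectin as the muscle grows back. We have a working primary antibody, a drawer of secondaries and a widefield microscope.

Most people would grab Alexa Fluor 594 and threshold the red, trusting processing to have destroyed the reporter. But mKate2 can still glow through Texas Red filters after dewaxing, with no antibody or retrieval, so returning muscle could inflate my fibronectin area.

I don't know how much survives in fish heart. I'll first compare DAPI-only sections from equally injured transgenic and nontransgenic fish, processed and imaged identically. I'll then stain with Alexa Fluor 647, provided the DAPI-only transgenic section gives almost no area in that channel at my threshold.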